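Peptides that share a well often lose signal

When peptide antigens share an ELISA well at a fixed, saturating peptide total, their signals typically do not add. The mixture usually gives less signal than the serum's best peptide gives alone. Some sera that react in separate wells turn negative, even with strong peptides. If you pool every useful peptide and assume that separate-well coverage carries over, you risk missing positives. Watch for this whenever you condense a peptide panel into one well, especially if weakly reactive sera matter.

With N peptides in equal amounts, each is supplied at 1/N of its single-well amount. One possible explanation for the loss is that antibodies less often find a matching peptide for both arms, and so bind less tightly. Simple dilution could also explain it.

Build a single-well assay from your most strongly reactive peptides. A dozen strong peptides detect far more positives than a dozen moderate ones, and for IgG they also beat the best single peptide. For biotinylated peptides on streptavidin, an equimolar mixture totaling 25 pmol per well works. Set the mixture's own cutoff from negative sera, because it can be higher than the individual cutoffs, which also costs positives.

The signal loss occurs in human Chlamydia trachomatis serology on streptavidin plates. There, a strong mixture trails separate wells by about five percentage points of sensitivity for IgG and roughly fifteen for IgG3, with no gap for IgA, although differences in detection method may contribute to this pattern. Do not assume that an acceptable result for one antibody class holds for another.

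Beyond that system, results differ between labs. Pooling just three peptides on streptavidin can lose about a quarter of positives. Directly coated pairs often match or beat single peptides in sensitivity, yet a pair can also be much less sensitive than either member. Giving each peptide its own bead or spot should avoid the penalty, but any mixture on a shared surface needs checking.

Run about 15 positive sera, including weak and single-peptide reactors, plus negatives, on your mixture and its separate peptides. Use identical detection and each format's own cutoff at matched specificity, and count the positives lost.

Add a moderate peptide only if this check shows that it gains more positives than it loses. If your mixture keeps the positives you need, confirm it on independent sera and use it. Otherwise, try fewer or stronger peptides, and keep separate wells until a mixture passes.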